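Seeing a mitochondrial NADPH sensor glowing in the cytosol, one might hastily blame its targeting peptide. Yet the same peptide works once the long linker between the sensor's two parts is shortened. Why the longer version goes undelivered is unknown.

Similarly, the bacterial protein syringacin M can seem useless against competing strains in moist cultures, probably because it remains within its makers until drying frees it. The obstacles differ, but each leaves a capable protein away from the place where it is needed.

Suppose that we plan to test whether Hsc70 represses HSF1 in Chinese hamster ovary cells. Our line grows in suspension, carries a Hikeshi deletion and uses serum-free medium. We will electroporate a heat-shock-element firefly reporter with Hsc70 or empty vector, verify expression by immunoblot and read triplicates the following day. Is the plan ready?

The blot, like the sensor's glow, establishes production, but an undelivered protein passes that test while accomplishing nothing at its target. Hsc70 must join HSF1 in the nucleus, and its carrier has been deleted, so repression could be overlooked. The reading might even reverse, as it does in Hikeshi-deficient HeLa cells, where surplus Hsc70 increases luminescence, possibly by stabilizing cytoplasmic luciferase. Whether hamster cells do this needs checking.

Revise the plan so that it no longer depends on overexpression forcing entry. Titrate Hsc70 with a classical nuclear localization signal against the unmodified protein, and image both beside a nuclear stain. Include constitutive firefly luciferase wells at every dose, and require a fall in endogenous HSF1 target transcripts as well as light before claiming repression.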